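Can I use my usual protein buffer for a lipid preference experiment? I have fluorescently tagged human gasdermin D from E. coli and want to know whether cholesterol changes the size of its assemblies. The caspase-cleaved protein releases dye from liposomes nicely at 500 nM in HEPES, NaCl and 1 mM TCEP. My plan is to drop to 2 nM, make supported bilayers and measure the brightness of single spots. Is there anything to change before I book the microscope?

Test that buffer against one without TCEP before committing to it. With mouse gasdermin D at 2 nM, 1 mM TCEP can sharply cut the number of membrane-bound spots, and swapping to DTT or 2-mercaptoethanol does not help. Dye release at 500 nM does not validate the buffer at 2 nM. Uninserted protein rinses away, so you could get a believable histogram from the little that remains.

Reports differ among labs, and the evidence comes from mouse protein on simple membranes, so check your human protein this way.

1. Make neutral HEPES-buffered saline with no reductant or oxidant. Work out what both the gasdermin and caspase stocks bring in, using stock reductant concentration divided by dilution factor. For example, 5 mM diluted fiftyfold leaves 100 µM. Nobody has established a safe dose, so desalt if needed and titrate anything unavoidable.
2. Check for S-acylation, which bacterial expression does not rule out. Cap free thiols with N-ethylmaleimide, open thioesters with hydroxylamine, capture the new thiols and immunoblot. Use a sample without hydroxylamine and C191A, the human counterpart of mouse C192A, as controls. A positive band will neither identify the fatty acid nor show that TCEP removes it.
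3. Incubate 2 nM cleaved protein for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, with and without 1 mM TCEP. Include uncleaved protein too. Then form the bilayers, diluting crowded samples only once incubation is over.
4. Compare dilution-corrected spots per area. If TCEP lowers the count, leave it out of the whole cholesterol series. Keep the anionic lipid constant and record density for every composition.
5. Finally, fit brightness with Gaussians at whole multiples of your monomeric fluorophore's signal, allowing for nonfluorescent tags.

Report cholesterol's effects on number and on size separately. Normal binding can coexist with stalled assembly, so any claim about working pores needs leakage data as well.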